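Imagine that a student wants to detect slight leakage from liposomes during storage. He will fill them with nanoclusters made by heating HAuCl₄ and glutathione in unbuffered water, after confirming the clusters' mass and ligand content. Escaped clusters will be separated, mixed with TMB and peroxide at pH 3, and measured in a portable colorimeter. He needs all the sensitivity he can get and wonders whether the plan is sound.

Question 1: Where does the plan lose sensitivity?

It loses it during growth, at about pH 2. Clusters grown at pH 10 oxidise TMB some 30 times faster, and they keep an advantage after release from liposomes.

Question 2: Would his quality checks warn him?

They would not, because mass and ligand content are similar either way.

Question 3: What should he change?

He should bring the synthesis to pH 10 with NaOH, then heat at 70 °C and 500 rpm for 24 hours. Since neutral conditions slow the colour reaction, he should leave the readout at pH 3.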